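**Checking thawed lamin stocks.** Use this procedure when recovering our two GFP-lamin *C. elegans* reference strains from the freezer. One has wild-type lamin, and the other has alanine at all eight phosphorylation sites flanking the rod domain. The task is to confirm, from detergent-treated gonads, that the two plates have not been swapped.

1. Use extraction alone. Partial phosphorylation mutants can pass for wild type and need unextracted rim-to-interior measurements, but the eight-site mutant keeps its meiotic lamin.
2. Treat both sets of gonads with 0.5% Triton X-100 in PBS for 5 min to remove loosened lamin. Fix in 2% formaldehyde for 10 min and image within 24 h.
3. Express early meiotic rim signal as a percentage of mitotic signal. Skip later nuclei, since resistance returns by mid-pachytene.
4. Label the retaining stock as mutant and the stock that loses lamin as wild type.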